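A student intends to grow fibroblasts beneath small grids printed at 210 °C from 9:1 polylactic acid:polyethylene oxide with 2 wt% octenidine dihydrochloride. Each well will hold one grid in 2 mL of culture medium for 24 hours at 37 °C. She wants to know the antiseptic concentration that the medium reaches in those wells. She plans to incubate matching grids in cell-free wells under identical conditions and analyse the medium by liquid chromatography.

Question 1. When does the choice of liquid give a misleadingly low result for such grids?

Answer. It does so when water or culture medium is used to estimate all the drug they can release. This printed blend releases nearly everything within three days in 2 wt% Tween 20, a surfactant, but about a tenth or less in culture media and almost nothing in water.

Question 2. Does that require a change to her plan?

Answer. No. She is asking what enters the medium her cells will grow in. Low release there is part of the answer, whatever its cause. Adding surfactant would produce a concentration that does not describe her wells.

Question 3. How should she obtain and report the value?

Answer. She should keep the grid size, medium, supplements, volume and temperature the same as in the culture. She should prepare standards in that medium, use drug-free grids for blanks, and process all samples alike. She then reports the measured 24-hour concentration in her ordinary medium, as she intended.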